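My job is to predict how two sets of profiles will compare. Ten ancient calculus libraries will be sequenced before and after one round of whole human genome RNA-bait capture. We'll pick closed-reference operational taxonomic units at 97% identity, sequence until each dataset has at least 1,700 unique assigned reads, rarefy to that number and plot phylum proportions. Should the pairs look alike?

One member of each pair gets an additional treatment, and treatments can reduce usable data without any warning in the early counts. Capture does so in calculus: through an unknown cause, about half as many apparent 16S reads may be assigned, though the 16S proportion doesn't drop. A study sized on shotgun yields would come up short.

For that to spoil this comparison, it would have to leave the depths too low or unequal, or shift the broad composition. Our stopping rule counts assigned reads, and at about 1,700 of them, phylum proportions remain similar after this kind of capture. So I expect the pairs to look alike, apart from sampling noise. I'll rarefy and plot them as planned, with no correction to the proportions.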